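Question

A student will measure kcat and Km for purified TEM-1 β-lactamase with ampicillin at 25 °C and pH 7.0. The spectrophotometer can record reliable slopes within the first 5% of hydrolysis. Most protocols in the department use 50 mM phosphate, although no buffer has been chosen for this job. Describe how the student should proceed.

Model answer

Substrate depletion is the obvious concern, but slopes taken within the first 5% of the reaction avoid it.

The customary buffer would also outnumber the substrate hugely, which can turn weak binding into serious competition. This happens with KPC-2, where phosphate has a Ki near 7 mM and inflates Km and IC50 values severalfold, making dilute HEPES with NaCl the better choice.

Such competition requires an enzyme that binds the buffer appreciably at the working concentration. The enzyme here is TEM-1, which phosphate is known to leave almost unaffected.

The student should therefore use the ordinary 50 mM phosphate at pH 7.0. Initial rates should be measured in triplicate at about eight ampicillin concentrations spanning Km, and fitted to the Michaelis–Menten equation. Dividing Vmax by enzyme concentration gives kcat.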